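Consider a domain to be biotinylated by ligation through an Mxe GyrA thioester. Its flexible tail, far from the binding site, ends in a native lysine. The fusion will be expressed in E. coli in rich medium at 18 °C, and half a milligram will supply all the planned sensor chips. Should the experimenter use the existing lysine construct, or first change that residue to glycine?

Obstruction of binding by the label is unlikely, given the tail's distance from the site. The choice turns on whether a linkage that is easy to cleave will last until it is needed, since water competes for such linkages throughout production.

At 25–37 °C, Lys, Arg and Gln junctions can lose 40–50% inside the cell. Glycine is then a good first choice despite its reputation, because it can lose under about 10% and still release well. Laboratories report mixed results, so anyone making that switch should verify the benefit.

The heavy losses, however, depend on warm expression. At 18 °C they fall to roughly a tenth, and the accompanying drop in expression hardly matters when half a milligram is enough. Recloning would gain little. The experimenter should use the lysine construct, bind it to chitin without thiols, and cleave for at least 12 hours at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4.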